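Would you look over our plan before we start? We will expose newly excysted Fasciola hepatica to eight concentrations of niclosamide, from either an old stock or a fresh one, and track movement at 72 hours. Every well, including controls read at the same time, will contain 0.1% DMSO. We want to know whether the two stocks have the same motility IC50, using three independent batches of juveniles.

Solvent effects are the common concern, but your matched DMSO controls take care of those. The design also resembles assays in which an early effect stands in for a final one, so that incomplete responses are counted as complete. With niclosamide, that happens when still flukes are recorded as dead, since they can stay alive for days at doses far above the IC50.

Some of yours may well be paralysed and alive. However, your question is about movement itself. A paralysed fluke and a dead one both correctly contribute zero, so telling them apart couldn't shift either curve.

Go ahead without viability staining. Express movement relative to the controls, fit a curve for each stock within each batch, and report the ratio of their IC50 values with its confidence interval, labelled as motility inhibition.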